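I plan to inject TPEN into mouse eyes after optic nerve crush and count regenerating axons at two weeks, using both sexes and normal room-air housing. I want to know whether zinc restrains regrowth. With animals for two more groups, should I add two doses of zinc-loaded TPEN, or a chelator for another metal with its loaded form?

Your conclusion rests on a drug acting in just one way, yet shared chemistry often extends a drug's reach. Bafilomycin, given to stop lysosomal digestion, inhibits a pump that also acidifies the Golgi, and probably strands some proteins there before they reach lysosomes.

Your unintended target is copper. If it restrains regrowth, its removal will be credited to zinc. Wherever oxygen is available, TPEN can extract tightly held Cu(I) by trapping it as Cu(II). Zinc loading stops that as well, so it cannot separate the metals.

Take the second option. Alongside vehicle and TPEN, inject the permeant Cu(I) chelator PSP-2 and its equimolar Cu(I) complex, after checking retinal toxicity. Regrowth with free PSP-2 but not the complex would implicate copper, without excluding zinc.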